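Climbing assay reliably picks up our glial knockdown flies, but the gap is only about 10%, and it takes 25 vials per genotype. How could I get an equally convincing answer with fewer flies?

I would make the assay harder and record the height each fly reaches. Scoring the fraction above a line discards information, and an easy climb lets mildly impaired flies keep up. Sample size scales with the square of noise divided by effect, so doubling the gap at the same variability would take you from 25 vials to about seven.

Put ten flies in a tall tube or cylinder, tap them down and film them against a backlight. Measure climbing speed, or height at about four seconds, before controls reach the top. Average five trials, a minute apart, to give one value per vial. The repeats reduce measurement noise, but the vial remains your replicate.

Use a rack that drops all genotypes together, as in the RING assay, because uneven tapping adds considerable variation. Test one sex within a two-day age range, reared at matched density, at the same time of day and at least 24 hours after CO2. Randomize rack positions, score blind and include test day as a block in the analysis.

To widen the gap, pilot flies at roughly one, three and four weeks old, since glial phenotypes often grow with age. If you use GAL4, keeping adults at 29°C usually strengthens knockdown, provided controls get the same treatment. You could also compare climbing before and immediately after sustained shaking, since glial support may matter most after prolonged neural activity. This may not help in flies, so try a few vials first, at a duration and intensity that controls tolerate. Without video, a countercurrent apparatus is a good alternative because it grades each fly over five successive climbs. If flies themselves are scarce, track them individually, which takes more handling but gives a measurement for every animal.

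Choose the condition with the largest difference relative to its standard deviation, then fix the sample size for a fresh experiment, allowing for pilots to overstate effects. Eight to twelve vials per genotype across three independent crosses is a reasonable target if the pilot supports it. Keep both driver-only and UAS-only controls, and spend some of the savings on a second RNAi line, which will convince people more than extra vials.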